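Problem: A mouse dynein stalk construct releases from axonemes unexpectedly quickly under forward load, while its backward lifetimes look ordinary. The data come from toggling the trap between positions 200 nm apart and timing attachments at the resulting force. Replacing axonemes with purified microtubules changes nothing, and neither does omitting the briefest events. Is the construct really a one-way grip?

Action: Check with slow ramps, since toggling may change how the bond breaks, which filtering cannot reverse. Leave the trap at 0.025 pN/nm and sweep the same sample both ways at 225 nm/s. From attachments starting unloaded, calculate each direction's off-rate as measured loading rate times rupture-force density divided by surviving fraction. Plot these against the toggling rates. If the forward excess vanishes while a complete, nucleotide-free motor domain stays asymmetric, report protocol dependence. The loading-spike explanation is tentative and rests on one fragment, so test it by lengthening the rise time.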